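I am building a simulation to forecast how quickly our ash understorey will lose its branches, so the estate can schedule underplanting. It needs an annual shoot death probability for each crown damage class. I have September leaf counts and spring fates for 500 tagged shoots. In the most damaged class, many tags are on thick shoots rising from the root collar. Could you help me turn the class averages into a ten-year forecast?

Recalculate those inputs first. Vigorous collar sprouts can survive far better than branches on equally sick trees, so your averages could make decline appear to stall and delay planting. If sprouts hold half the tags and rarely die, branch loss is understated by about half.

Set aside shoots with over 20 leaves, then drive branch loss with deaths divided by ordinary shoots scored in each class. Track sprouts separately, without assuming their advantage lasts. Evidence for it is slight, so examine survival against leaf count and origin, and compare planting dates under separated and pooled inputs.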